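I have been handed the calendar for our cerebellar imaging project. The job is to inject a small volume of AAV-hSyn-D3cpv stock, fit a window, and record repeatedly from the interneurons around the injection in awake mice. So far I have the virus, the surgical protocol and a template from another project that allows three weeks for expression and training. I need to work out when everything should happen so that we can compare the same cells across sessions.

That template could outlast my cells. They should be bright by days 3–4, but may deteriorate around day 6, or day 12 with mannitol given before the virus. I will therefore use mannitol and count backward from a cautious deadline of day 10. My latest start is deadline − (sessions − 1) × spacing. Training moves ahead of injection, with an earlier headplate surgery if necessary, and recovery gets three days. These timings rest on little evidence, so I will first follow pilot cells from day 3 and finish two to three days before their axons start beading.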